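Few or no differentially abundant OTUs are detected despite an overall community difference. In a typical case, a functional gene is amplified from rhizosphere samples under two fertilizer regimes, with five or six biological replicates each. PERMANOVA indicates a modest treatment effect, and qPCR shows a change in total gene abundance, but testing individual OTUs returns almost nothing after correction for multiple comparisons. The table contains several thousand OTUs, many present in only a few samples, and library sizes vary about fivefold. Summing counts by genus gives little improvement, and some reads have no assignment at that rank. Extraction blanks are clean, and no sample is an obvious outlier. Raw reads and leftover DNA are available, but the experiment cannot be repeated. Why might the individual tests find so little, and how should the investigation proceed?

The likeliest cause is low power. PERMANOVA pools many small shifts, whereas each OTU test has only five or six replicates and a correction across thousands of tests. The response may also be split among related OTUs, which genus totals can obscure by mixing opposing responders and omitting unassigned reads.

1. Check dispersion with betadisper and whether library size tracks treatment, since either could contribute to the PERMANOVA result.

2. Keep OTUs present in at least four or five samples, regardless of treatment. Test unrarefied counts with DESeq2 using poscounts normalization, including any blocks. An excess of small raw p-values suggests real but underpowered effects.

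3. Translate the sequences, remove off-targets and frameshifts, and build a protein tree with references. Test a few dozen clades defined without reference to treatment, including unnamed ones. Signal appearing here suggests that the response was fragmented. If the tree conflicts with organismal taxonomy, prefix every reference rank with its gene clade and reclassify, so a genus's different clades are summed separately.

4. Multiply proportions by each sample's qPCR total and analyse the log abundances. If most organisms changed together, relative abundances would hide it.

5. Use the leftover DNA for qPCR of the best few clades, checking inhibition by dilution. This verifies the measurement, though it isn't independent replication.

If the gene is diverse and was clustered greedily, check whether large OTUs merge sequences with opposing responses, and if so recluster with OptiClust at 97%.

If nothing emerges, report a diffuse community shift and a change in total abundance, with effect sizes and intervals. Deeper sequencing is unlikely to help, because replication is the main limit.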